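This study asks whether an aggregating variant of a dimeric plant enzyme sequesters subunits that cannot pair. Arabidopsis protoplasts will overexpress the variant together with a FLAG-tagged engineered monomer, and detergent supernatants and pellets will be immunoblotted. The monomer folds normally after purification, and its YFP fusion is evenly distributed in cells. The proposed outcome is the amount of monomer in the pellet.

We will first fractionate FLAG-monomer expressed alone under identical conditions, calculating pellet signal divided by supernatant signal alongside wild-type and aggregating standards. Pelleting will serve as the recruitment readout only if this baseline is near wild type. Imaging will not substitute for this check. Human F50E/G51E SOD1 is nearly native when purified and looks soluble as a fluorescent fusion, yet untagged it pellets roughly like the disease mutant A4V after 48 hours of overexpression in HEK293FT cells. Whether our monomer also pellets unaided is unknown.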